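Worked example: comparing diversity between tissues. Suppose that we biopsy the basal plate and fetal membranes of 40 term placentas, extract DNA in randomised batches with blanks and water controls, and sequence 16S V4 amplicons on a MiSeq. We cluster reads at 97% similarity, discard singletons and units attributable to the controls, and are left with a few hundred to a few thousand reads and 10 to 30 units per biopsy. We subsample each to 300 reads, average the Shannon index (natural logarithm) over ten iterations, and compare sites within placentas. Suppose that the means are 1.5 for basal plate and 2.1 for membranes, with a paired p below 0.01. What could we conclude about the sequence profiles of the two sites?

The shallow subsampling deserves a look first, since 300 reads will miss some rare units. To explain your result, though, it would have to depress Shannon by 0.6 more at one site than the other. With 10 to 30 units, the bias is roughly the number of units minus one, divided by twice the reads, or about 0.02 to 0.05. It also falls mainly on the richer sample, so it would slightly narrow your gap.

The handling could matter more for interpretation. Membranes can pick up vaginal or skin bacteria during delivery, which blanks never encounter. Extraction also releases abundant human DNA and, from bloody basal plate, haem, which can reduce bacterial amplification so that a few templates dominate. With so little bacterial material, either effect could contribute substantially. Randomised batches and control subtraction would not remove them, but they concern why the profiles differ, and your question is whether they do.

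You can conclude that the filtered membrane profiles are more diverse than those of the paired basal plates, at about 8 effective units against 4.5, reflecting greater richness, evenness or both. That finding stands for the sequences recovered, without establishing that either site harbours living, resident bacteria.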